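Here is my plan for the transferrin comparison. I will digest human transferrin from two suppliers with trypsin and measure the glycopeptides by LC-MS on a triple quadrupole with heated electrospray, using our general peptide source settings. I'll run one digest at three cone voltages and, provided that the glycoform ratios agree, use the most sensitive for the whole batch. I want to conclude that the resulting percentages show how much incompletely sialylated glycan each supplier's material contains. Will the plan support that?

It needs one more check. A fully sialylated glycopeptide that loses sialic acid in the source takes on the mass of the very species you want to measure, and agreement among cone voltages doesn't exclude that.

The known example is the Lys-C IgG1 Fc glycopeptide on a Xevo TQ-S. Its fragmentation shows no significant response as cone voltage and source offset are tuned for sensitivity, yet drops with lower desolvation temperature, gas flow and, less markedly, capillary voltage. For transferrin on your instrument this is a risk to test, which I would do as follows.

1. Choose a fully sialylated glycopeptide and separate it chromatographically from its native counterpart with one fewer sialic acid. If you can't, use a pure standard. This is essential, as real undersialylation would otherwise be scored as fragmentation.
2. Make triplicate injections of the same material under three conditions. Use your general settings first, then lower only cone voltage and offset, and then restore those and lower only temperature, gas flow and capillary voltage.
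3. At the parent's retention time, integrate the parent (P) and the form missing one sialic acid (D). Work out F = D/(D + P) for every injection.
4. Examine the other smaller glycoforms at that time, since F tracks just one loss.
5. If gentler heat, gas and capillary voltage reduce F, optimize those three together, following parent signal as well. If cone and offset reduce it, lower them, and if both groups help, tune both. Where cone and offset have no effect on F, choose them for sensitivity.
6. If F stays high in all three conditions, recheck for a coeluting native glycoform and try bigger changes. If F and the other losses are negligible from the outset, keep your general settings.

Run the supplier comparison once this readout shows negligible loss, and use the same final settings for both materials.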